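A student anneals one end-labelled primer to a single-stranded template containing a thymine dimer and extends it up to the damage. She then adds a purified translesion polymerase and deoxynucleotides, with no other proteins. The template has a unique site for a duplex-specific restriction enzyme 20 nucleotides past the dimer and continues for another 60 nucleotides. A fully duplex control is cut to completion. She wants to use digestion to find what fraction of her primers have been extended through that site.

**1. How do cut and uncut products arise in this experiment?**

A polymerase that passes the dimer and copies through the site makes it duplex and cleavable. If synthesis stops earlier, the site stays single-stranded and escapes cleavage. Each labelled strand therefore reports on its own template.

**2. Does she need additional sites farther from the dimer?**

No. Those matter when rare re-primed daughters are enriched from complete replication forks. There, lagging-strand daughters can resist a cut at about 20 nucleotides, so sites are staggered out to roughly 85 and survivors are identified by their nascent strands. Her reaction has one primer and one template strand, with no helicase or primase. It cannot produce a lagging-strand daughter, and the nearby site answers her question.

**3. How should she calculate the result?**

She should stop synthesis, digest under the conditions used for the duplex control, and run digested and undigested samples on a denaturing gel. The fraction is the cleavage-product signal divided by total lane signal, after subtracting any signal at that position in the undigested sample. End labelling makes length correction unnecessary.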